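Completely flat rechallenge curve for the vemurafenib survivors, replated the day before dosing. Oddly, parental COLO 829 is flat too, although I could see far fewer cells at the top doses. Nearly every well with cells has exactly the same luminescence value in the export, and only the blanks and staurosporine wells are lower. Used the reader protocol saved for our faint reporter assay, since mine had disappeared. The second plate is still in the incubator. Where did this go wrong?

The reporter protocol almost certainly saturated the detector. Settings for a faint signal use high gain or long integration, and an ATP viability assay is bright enough to hit the ceiling even in wells with few cells left. That explains the identical values, with only the blanks and staurosporine wells dim enough to register. Your parental cells visibly responded, so the drug is working, but this read tells you nothing about the survivors.

Keep the second plate in the incubator until the settings are fixed. Check whether the repeated value is the reader's maximum, then make a new protocol with lower gain or automatic attenuation and about 0.25 to 0.5 seconds of integration. If you still have the first plate, reread it now. Glow reagents such as CellTiter-Glo often remain usable for a few hours, although the clipped export itself cannot be rescued.

If that plate has faded, set the gain with fresh reagent on spare cells at least as dense as your fullest vehicle wells, aiming for 50 to 70% of the maximum. A twofold dilution series should halve the signal at each step. Then bring the second plate to room temperature for 30 minutes, add reagent, shake for 2 minutes, wait 10 and read. If it still saturates, transfer a small, equal volume from every well into a fresh white plate. Record any extra treatment time, and save the protocol under your own name.

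You should now see a parental dose response. If the survivors remain flat with readings in range, they may really be tolerant or resistant, but check that their vehicle wells grew, because barely dividing cells look insensitive in an endpoint assay. Next time, read an extra plate on the day of dosing so you can correct for growth rate. That correction won't fix vehicle wells that are still inhibited, as can happen a day after washing out some kinase inhibitors. Vemurafenib may clear faster, but if those wells barely grow, compare phospho-MEK and total MEK at dosing with untreated parental cells and survivors kept on drug.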